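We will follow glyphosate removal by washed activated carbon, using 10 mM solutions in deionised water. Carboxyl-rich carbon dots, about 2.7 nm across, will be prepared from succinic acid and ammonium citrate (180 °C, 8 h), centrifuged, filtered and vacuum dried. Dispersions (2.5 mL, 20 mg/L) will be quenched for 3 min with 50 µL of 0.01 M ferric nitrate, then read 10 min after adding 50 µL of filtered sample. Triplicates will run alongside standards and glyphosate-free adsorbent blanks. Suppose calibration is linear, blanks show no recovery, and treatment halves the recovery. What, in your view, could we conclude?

Ferric ions quench these dots by binding their surface groups, and glyphosate restores emission by competing for the iron. Here, 50 µL of untreated solution supplies 0.5 µmol of glyphosate against 0.5 µmol of iron, a sensible ratio for detecting a fall in concentration.

Surface charge helps keep the dots dispersed, so could salt be changing the signal? Appreciable screening would usually require tens of millimolar salt or more. The ferric nitrate contributes an ionic strength of roughly 1 mM, equally in samples and standards. The carbon is washed, the water is deionised, and each sample is diluted about fiftyfold, so salt differences are far too small to matter. The adsorbent blanks also show that nothing leaching from the carbon restores fluorescence.

With a linear calibration, halving the recovery above the quenched baseline means that dissolved glyphosate has fallen from 10 mM to about 5 mM. You could conclude that the carbon removed about half, roughly 0.85 g per litre, at that dose and contact time.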